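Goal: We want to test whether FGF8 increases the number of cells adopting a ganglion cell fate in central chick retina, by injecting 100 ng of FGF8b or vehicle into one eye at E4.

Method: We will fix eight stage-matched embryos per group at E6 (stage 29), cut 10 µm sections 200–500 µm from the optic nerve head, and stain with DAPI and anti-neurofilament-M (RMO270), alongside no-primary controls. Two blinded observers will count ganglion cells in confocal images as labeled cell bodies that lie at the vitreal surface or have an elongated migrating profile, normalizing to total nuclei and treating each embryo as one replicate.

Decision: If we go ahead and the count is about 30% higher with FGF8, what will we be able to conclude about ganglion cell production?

Central chick retina is still making ganglion cells at E6, so we would be counting partway up a rising curve. If FGF8 brings differentiation forward by some hours, treated eyes could be 30% ahead and still finish with the same number. They could even finish with fewer, because early cell cycle exit uses up progenitors and new ganglion cells inhibit their neighbors from following them. Matching embryos by stage does not remove this possibility, since the retina can run ahead without changing the limbs or beak.

Our counting rule is sensitive to timing too. Neurofilament-M accumulates as young neurons differentiate, so more protein or longer processes could make existing cells easier to score. An elongated, labeled cell is also not certain to become a ganglion cell, since other early retinal neurons can express neurofilament. Blinding protects us from expectation, and no-primary controls from secondary antibody background, but both observers would faithfully record a change in marker expression as a change in number.

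The fixed distance from the optic nerve head should largely control the normal gradient of maturation, and using embryos as replicates is right. Dividing by total nuclei is less secure, because FGF8 may alter proliferation and move the fraction without adding any ganglion cells.

As written, then, the result would support a higher proportion of neurofilament-positive cells with ganglion-like position or shape at E6. We could be fairly sure of that, but earlier differentiation would be at least as plausible as extra cells adopting the fate.

We should go ahead with two additions. We should count nuclei labeled for Brn3a, expressed per length of retina as well as per total nuclei, so that identity no longer rests on neurofilament and shape. We should also fix a second cohort around E9, when central ganglion cell birth is essentially over and the main wave of their death has barely begun. We would claim increased production only if the excess is still there.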